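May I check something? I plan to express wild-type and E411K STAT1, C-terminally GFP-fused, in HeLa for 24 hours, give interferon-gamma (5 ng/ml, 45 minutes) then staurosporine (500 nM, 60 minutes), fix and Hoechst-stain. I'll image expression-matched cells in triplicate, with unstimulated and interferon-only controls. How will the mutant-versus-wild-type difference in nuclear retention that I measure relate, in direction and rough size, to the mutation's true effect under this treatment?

Let's follow one STAT1 molecule. For 24 hours we shuttle between cytoplasm and nucleus, mostly unphosphorylated. Interferon arrives, JAKs phosphorylate us within minutes, and we enter the nucleus as a dimer. By 45 minutes we are cycling: we bind DNA, let go, lose our phosphate, leave and get reactivated. Staurosporine then cuts off reactivation. If we are wild type, we are dephosphorylated over roughly tens of minutes and largely redistribute within the hour. If we are E411K, the added positive charge near the DNA backbone should slow our release, sheltering us from the phosphatase. When the fixative arrives, we are more likely still to be nuclear.

Could the GFP we carry create that difference? Its bulk can slow our passage through the pore, leaving some extra nuclear signal at 60 minutes. But both versions carry it on the flexible C-terminal tail, away from residue 411. To invent a difference, it would have to act selectively on one version, and there is little reason to expect that. To hide one, it would have to hold wild type in the nucleus for most of the chase, whereas STAT1-GFP remains export-competent. A modest shared delay is much likelier.

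We also meet HeLa's own STAT1, and a wild-type partner could loosen our mutant grip on DNA. That would matter most in very dim cells. At ordinary transient expression levels, many of our partners will be other tagged molecules, so this should soften the contrast only somewhat.

We should therefore measure a difference in the true direction and of roughly the true size, most likely with E411K still clearly nuclear and wild type returning towards its resting distribution. We can fix promptly at 60 minutes and compare nuclear-to-cytoplasmic ratios, using your two controls to express how much of each protein's interferon-induced accumulation remains.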